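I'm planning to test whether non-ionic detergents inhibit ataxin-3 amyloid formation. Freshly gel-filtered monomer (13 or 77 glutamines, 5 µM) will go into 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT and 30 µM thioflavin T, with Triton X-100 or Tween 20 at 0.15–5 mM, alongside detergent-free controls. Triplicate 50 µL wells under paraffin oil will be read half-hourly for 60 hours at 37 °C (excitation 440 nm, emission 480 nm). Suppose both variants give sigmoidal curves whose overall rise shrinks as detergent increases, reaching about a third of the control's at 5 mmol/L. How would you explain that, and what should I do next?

If you concluded that the detergents inhibit assembly and later found just as much fibril in every well, the weak step would be the conversion of fluorescence into mass. Your detergent-free controls cannot test that, and even detergent-plus-dye blanks would reveal only background, missing any change in signal per fibril.

That possibility is substantial here. Triton X-100 forms micelles above roughly 0.2–0.3 mM and Tween 20 above roughly 0.06 mM. At 5 mM you have several tens of micromolar micelles, comparable to your 30 µM dye and well above your 5 µM protein. Micelles can take up thioflavin T, and detergent can coat the hydrophobic fibril sites where it binds. A threefold fall would require strong competition, but with a thousand detergent molecules per protein that is plausible. An effect that keeps growing far above the micelle threshold fits this explanation, although micelles could also hold protein in a soluble state.

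The curve shape helps only partly. Slower nucleation or growth should generally delay the transition, whereas poorer dye reporting shrinks it with little change in timing. Seeing the effect in both variants does not discriminate, since they share both the readout and the Josephin domain that drives early aggregation.

I would provisionally explain a smaller rise, especially with unchanged half-times, as reduced dye reporting, and would not claim two-thirds less amyloid. The cause needs a direct test. Grow fibrils without detergent, split them, add each detergent concentration or buffer at constant dye, and read within minutes against matched blanks. A prompt drop with unchanged aggregate mass demonstrates interference. Also measure remaining monomer in the original reactions by size exclusion, and check fibrils by electron microscopy. Avoid relying on an SDS filter trap alone, because early ataxin-3 fibrils are SDS-sensitive. Claim inhibition only if monomer loss slows or fibril mass falls.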